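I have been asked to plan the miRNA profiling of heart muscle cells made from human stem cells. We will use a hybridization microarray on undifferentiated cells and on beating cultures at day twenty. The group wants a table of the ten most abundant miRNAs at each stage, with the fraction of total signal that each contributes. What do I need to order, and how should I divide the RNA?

Each fraction depends on everything in the denominator, including anything the array fails to see. I know that the nCounter human v1 panel misses miR-124 in one iPS line early in Neurogenin induction, although qPCR suggests it is the dominant miRNA there. The cause is unknown. That does not establish a gap on my array, but it gives me reason to look. Rechecking my ten brightest spots would be useless for this, since a missed miRNA would never be among them.

So I will start from the biology and write down what each stage should express, including the miR-302 family in stem cells and miR-1 and miR-133a in heart muscle. I will hold back an aliquot of every sample. Any expected miRNA that has no probe or sits near background becomes a qPCR target.

I also need at least two anchors, miRNAs that both instruments read clearly, with unsaturated spots. They go on the same plate as the targets, using the same RNA, alongside controls without reverse transcriptase. After normalizing the array to its positive controls, I will compare its fold changes with ΔΔCq values referenced to 5S rRNA. Agreement will support the trends only, since a constant bias cancels out of a fold change.

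If qPCR alone finds a target, I will count it as present and calculate, per sample and anchor, estimated signal = anchor signal × 2^(anchor Cq − target Cq). I am assuming near-doubling each cycle and comparable responses across assays and anchor probes, so the conversion needs checking here too. I will average the estimates, note their range, and redo totals, fractions and ranks. If the expected miRNAs are all tracked or scarce, I will insert nothing.

Because the deliverable is a ranking, I will order synthetic RNA standards with the assays, substitute calibrated ratios into the formula, and test the order with each anchor separately. Any inserted value will appear as a qPCR-derived estimate.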